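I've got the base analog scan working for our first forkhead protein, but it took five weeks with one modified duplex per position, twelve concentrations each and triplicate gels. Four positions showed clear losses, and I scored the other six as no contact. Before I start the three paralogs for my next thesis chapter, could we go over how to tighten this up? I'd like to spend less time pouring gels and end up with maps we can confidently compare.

I'd switch to competition fluorescence anisotropy in 384-well plates, using one labeled probe and your existing duplexes as competitors, provided they're nonfluorescent and the paralogs bind that site. Start with 1 to 5 nM probe, protein near its Kd and twelve threefold competitor dilutions. Validate against two known hits and one neutral position first.

Run all four proteins on three separate days, with unmodified competitor on every plate. Fit an exact competition model and compare ΔΔG values with confidence intervals.

Keep all ten positions, but relabel those six as "no detectable effect" with an upper bound, since an analog tests only the group it changes and paralogs may differ there. If any were T to U swaps, rearrangement might mask a methyl contact. Before excluding one, compare C:G with 5-methyl-C:G there and check free and bound DNase I footprints.

Without a plate reader, mix differently labeled reference and modified duplexes and compare their bound/free ratios in three or four lanes each.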